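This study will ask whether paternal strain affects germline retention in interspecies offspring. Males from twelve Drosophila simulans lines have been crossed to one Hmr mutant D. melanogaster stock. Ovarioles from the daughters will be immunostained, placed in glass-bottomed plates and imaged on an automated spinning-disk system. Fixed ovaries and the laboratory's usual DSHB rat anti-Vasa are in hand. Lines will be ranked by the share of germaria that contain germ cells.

**Primary outcome.** Occupancy will be scored with a Vasa antibody first shown to stain germaria of both species. The rat monoclonal cannot supply this outcome because it misses simulans Vasa, the only form detected in hybrid germ cells through stage 3. A ranking based on it could reflect melanogaster allele expression instead of germline retention.

**Acquisition.** Exposure will be chosen on hybrid germaria, where signal may be weak. Staining of older chambers will not count as validation, since they do express melanogaster Vasa.

**Marker checks.** Evidence for the late onset comes from a single cross, so every line will be co-stained with both antibodies. Among germaria positive with the cross-reactive reagent, the proportion lacking monoclonal signal will estimate that line's miss rate. Apparent vacancies will be checked with Traffic jam for somatic cells and alpha-spectrin for spectrosomes and fusomes.

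**Reporting.** We will calculate occupied germaria divided by scored germaria for each female and summarize by line, stating the antibody and the rule for including ovaries.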